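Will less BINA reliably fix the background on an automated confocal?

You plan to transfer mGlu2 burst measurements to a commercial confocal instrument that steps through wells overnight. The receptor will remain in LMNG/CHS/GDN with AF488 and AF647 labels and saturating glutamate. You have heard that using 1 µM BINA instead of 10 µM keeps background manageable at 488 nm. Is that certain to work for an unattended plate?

Expect it to work, although it is not guaranteed on another instrument. Adding BINA raises 488 nm background in solubilized mGlu2 samples. Dosing at 1 µM yields usable bursts while preserving full Venus flytrap reorientation in saturating glutamate. The support for this is qualitative experience with one supplier's material on a homebuilt microscope.

Automation does not remove the need for each molecule to outshine the solution around it. Using less of the same stock reduces its contribution on any confocal, whichever ingredient emits.

Because the instrument is different, first read four protein-free wells at 488 nm: buffer, buffer plus solvent, 1 µM BINA and 10 µM BINA. Replace the solvent if it is bright. Otherwise, high counts at both doses call for a fresh lot, or for Cy3B or AF546 at 535 nm, where 10 µM remains standard. A clean 10 µM well lets you keep that dose.

The expected result is that only the lower dose is clean. On seeing that, confirm that the receptor response is saturated and load the overnight plate at 1 µM.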